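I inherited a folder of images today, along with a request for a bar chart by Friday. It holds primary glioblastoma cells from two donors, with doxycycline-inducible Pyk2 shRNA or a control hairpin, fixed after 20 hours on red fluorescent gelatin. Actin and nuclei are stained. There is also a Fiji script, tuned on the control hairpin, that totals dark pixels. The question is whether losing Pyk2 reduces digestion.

The script has only been tried on controls, which bothers me. Cells short of Pyk2 can drag gelatin off the glass, and bare glass is dark too. If each cell digests a few tenths of a percent of the field, one modest rip could rival all the real signal and erase a decrease.

So I'll shuffle the filenames and look at unprocessed gelatin next to actin first. A crisp hole against a bright wad of coating gets traced as a tear, especially beside heavy stress fibers. Filtering by size won't do, since digested dots merge.

Traced holes and folds stay out of the background calculation and the mask. Then I'll set one threshold and divide dark area by nuclei in what remains, also recording the percentage of cells with puncta over spots.

Friday's chart needs versions with and without exclusion, plus torn area and the share of cells dropped. My visual rules are unproven, so I'll request a GM6001 repeat for doubtful holes, which should persist if mechanical. Any group I can't disentangle gets labeled unquantifiable.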